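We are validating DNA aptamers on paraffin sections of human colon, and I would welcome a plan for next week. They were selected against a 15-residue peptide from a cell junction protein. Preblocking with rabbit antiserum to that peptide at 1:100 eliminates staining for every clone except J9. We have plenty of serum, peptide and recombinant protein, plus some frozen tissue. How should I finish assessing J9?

Most people would first use stronger serum, then discard J9 if it still stained. However, the antibodies may all recognise one stretch of seven or eight residues, leaving another free at any dose.

Spend the week testing simultaneous binding instead. Capture the serum's antibodies on protein A beads and wash. Incubate matched portions for an hour with 3 µM peptide or buffer, then wash three times. Apply J9 or a blocked clone at 1 µM for an hour. After three washes, elute with 0.15 M NaOH and neutralise with equimolar HCl. Using replicate qPCR and a standard curve, divide recovery with peptide by recovery without. Enrichment confined to J9 suggests an uncovered epitope.

Then pre-incubate 250 nM J9 with 12.5 µM recombinant protein and apply both to sections. Staining should diminish, while an unrelated aptamer's staining should persist. Finally, immunoblot a J9 pull-down from homogenised colon.

Agreement justifies keeping J9, although it cannot exclude additional targets. Failure despite working controls makes off-target binding more likely.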